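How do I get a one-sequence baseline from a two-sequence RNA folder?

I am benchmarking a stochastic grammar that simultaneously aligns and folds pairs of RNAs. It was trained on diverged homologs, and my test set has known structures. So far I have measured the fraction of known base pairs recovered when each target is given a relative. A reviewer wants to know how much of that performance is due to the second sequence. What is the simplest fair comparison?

Most people would first feed in the target twice, reasoning that a copy adds no information. However, your grammar may treat conservation as evidence for pairing, and a copy is conserved at every position. It can then predict extra pairs with no gain in correct ones. Your recovery measure, sensitivity, would look normal, while positive predictive value (PPV) could sink by up to roughly ten points. That baseline would exaggerate the relative's benefit to PPV.

Use the parent single-sequence grammar, trained on the same structures, as your baseline. Show three conditions, scoring just the target in each: alone, with a copy, and with a homolog around 55–80% identical. Give the reviewer both sensitivity (correct/known pairs) and PPV (correct/predicted pairs). Their quotient, sensitivity/PPV, counts predictions per known pair. If the copy pushes it up without moving sensitivity, your model overcalls. A big sensitivity drop should send you looking for a bug.

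The effect is documented only narrowly and its cause is inferred, so let that copy control tell you whether your grammar shares it.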